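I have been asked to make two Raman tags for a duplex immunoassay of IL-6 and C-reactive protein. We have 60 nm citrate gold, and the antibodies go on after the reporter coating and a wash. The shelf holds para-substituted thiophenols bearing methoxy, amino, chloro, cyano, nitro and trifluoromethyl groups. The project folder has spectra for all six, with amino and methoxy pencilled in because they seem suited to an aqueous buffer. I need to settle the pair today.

The pencilled choice assumes that a polar coating keeps gold in water. But these particles stay apart by charge repulsion, and I will be stripping off charged citrate when I add thiol. How much charge remains tracks the substituent's electron withdrawal, so the numbers I need are Hammett σp values.

Nitro is 0.78, cyano 0.66, trifluoromethyl 0.54 and chloro 0.23. Methoxy is −0.27 and amino is −0.66, both beyond the rough danger line of −0.2. I would expect amino to drop the gold out quickly, and methoxy to cost me most of it at the wash. Withdrawing groups may help by lowering the thiol's pKa so that more binds as thiolate, though that is unproven.

Only now do the spectra matter. My top two give bands at 1336 cm⁻¹ for nitro and 2225 cm⁻¹ for cyano, so I have my pair. If I later add trifluoromethyl, I must record it alone and look for overlap with nitro.

I will make each tag fresh, starting with 2.6 × 10¹⁰ particles in 1 mL, brought to 2 mM borate at pH 8.5. I add 2 µL of 2 mM reporter in acetonitrile, giving about 4 µM, and include dithiobis(succinimidyl propionate) to link the antibody. After vortexing, the tube rotates for five minutes at room temperature. Then I spin for ten minutes at roughly 5,500 rpm, adjusted for our rotor, and take the pellet up in 1 mL of 2 mM borate. An uncoated tube goes through the same handling.

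Since σp is only a guide, the resuspended tubes get the final say. I want red colloid with no violet tint or black deposit, absorbance near 539 nm equal to the uncoated tube's, and zeta potential as near as possible to its roughly −50 mV. Sizing alone would overlook whatever had sunk, and microscopy would confuse me with drying clumps.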